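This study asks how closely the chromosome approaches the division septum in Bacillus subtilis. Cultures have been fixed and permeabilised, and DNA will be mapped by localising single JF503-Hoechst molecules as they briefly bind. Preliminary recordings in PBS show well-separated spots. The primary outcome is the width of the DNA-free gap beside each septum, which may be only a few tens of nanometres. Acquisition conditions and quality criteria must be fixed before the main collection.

The planned imaging medium is fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 after MEA addition, without oxygen scavenger. PBS supports blinking but yields fewer photons from this probe, blurring narrow gaps. The replacement should cut localisation error by about a third while leaving binding times similar, so possible thiol-induced blinking does not justify omitting MEA.

That expectation rests on fixed E. coli and will be verified as follows.

1. The same cells will be recorded in both media at identical settings, with at least three intervening washes.
2. Acquisitions will use 400–800 pM probe, kept below spot overlap, and 10,000–15,000 HILO frames of 20–30 ms at 1–5 kW/cm².
3. Photons per frame and nearest-neighbour precision will be calculated before merging.
4. The recipe will be adopted if both improve, events do not shorten and the localisation rate remains steady.

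Consecutive localisations will then be merged and gaps measured. Any improvement will be attributed to the whole recipe, since several ingredients differ.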